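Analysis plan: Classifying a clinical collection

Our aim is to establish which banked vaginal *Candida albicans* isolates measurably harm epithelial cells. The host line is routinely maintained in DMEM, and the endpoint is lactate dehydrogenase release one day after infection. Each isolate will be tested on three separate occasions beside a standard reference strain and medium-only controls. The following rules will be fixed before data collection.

The conventional design would keep the cells in DMEM and accept any plate whose reference responds, but it would misclassify many isolates as harmless. Harm comes from hyphae and their candidalysin. Without serum, DMEM supports good filamentation in the atypical reference and in few vaginal isolates.

We therefore specify RPMI-1640, free of serum and phenol red, for the wells and the fungal suspensions alike. Following overnight serum starvation, cells will be exposed for 24 hours at a yeast-to-cell ratio of 1:100.

Before classifying anything, we will confirm microscopically that clinical isolates have filamented and that control monolayers have tolerated the switch. If only the reference rises above background, we will treat the run as inconclusive.

Relative damage will equal 100 × (isolate − uninfected)/(reference − uninfected), with all terms taken from one plate. An isolate will count as damaging when it reproducibly exceeds background. We will not require it to approach the reference, since most reach under a third of that level.

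These conditions are established only for A431 cells, so another epithelium will require a pilot in both media.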